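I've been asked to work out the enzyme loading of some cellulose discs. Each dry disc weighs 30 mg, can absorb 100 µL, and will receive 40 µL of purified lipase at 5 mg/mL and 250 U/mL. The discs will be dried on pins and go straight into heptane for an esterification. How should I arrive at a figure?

Ordinarily I'd take activity offered minus activity left over. That is an amount found by difference, and such amounts swell whenever a second process feeds the total. It reminds me of antibody blots for DNA:RNA hybrids, which read high because the antibody also binds double-stranded RNA.

With enzymes, the extra contribution arises when shaking with a carrier inactivates molecules that stay dissolved. They get poured away but counted as bound, even if a carrier-free control is stable. For a shaken batch I'd therefore base yield and effectiveness on protein.

But that error needs a liquid fraction in which the dead enzyme can leave, and I won't have one. The 40 µL soaks in completely, and nothing is decanted or rinsed. Whatever its condition, all the enzyme stays on the disc.

So the ordinary calculation stands, with nothing left over to subtract. I'll report 10 U loaded per disc, or 0.2 mg.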